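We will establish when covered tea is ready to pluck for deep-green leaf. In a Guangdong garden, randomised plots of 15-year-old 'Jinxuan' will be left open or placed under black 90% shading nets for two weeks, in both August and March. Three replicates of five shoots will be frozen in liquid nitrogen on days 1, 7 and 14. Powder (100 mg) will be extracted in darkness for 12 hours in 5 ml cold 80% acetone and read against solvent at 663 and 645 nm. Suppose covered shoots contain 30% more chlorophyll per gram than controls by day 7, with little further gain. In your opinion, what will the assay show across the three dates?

Cold 80% acetone extracts chlorophylls a and b, while darkness limits their breakdown. The two readings give total chlorophyll in mg per litre as 20.2 × A645 + 8.02 × A663, and multiplying by 0.05 converts this to mg per gram for 100 mg in 5 ml. A 30% difference is readily measurable this way.

Nets can also change temperature and humidity, although black mesh alters the red to far-red ratio little. Could those changes cause the greening? They might contribute, but separating them would matter only for a claim about light intensity itself. The question here is when to pluck covered tea, and a grower using these nets gets the same combination of effects.

The assay should show little difference on day 1, when pigment has had little time to accumulate, about 1.3 times the control value on day 7, and much the same advantage on day 14. Absolute levels may differ between August and March. For deep-green leaf, the tea is ready by day 7, and the second week adds little.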